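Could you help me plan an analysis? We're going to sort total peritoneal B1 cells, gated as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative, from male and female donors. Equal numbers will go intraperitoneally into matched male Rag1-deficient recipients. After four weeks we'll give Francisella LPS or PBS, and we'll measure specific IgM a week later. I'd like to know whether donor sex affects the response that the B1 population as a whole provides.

A straightforward comparison of your groups will do it. Interpretation gets harder when people sort B1 cells by CD5 and credit the antibody to one subset, since B1a recipients can later contain B1b cells as well. Labs get different results there, so those experiments call for subset counts. You are transferring the whole B1 population and drawing a conclusion about that same population. Any shift between its subsets is part of the outcome you want to measure.

Prepare several independent donor pools of each sex, and assign recipients at random to a pool and to LPS or PBS. Spread the groups across cages and ELISA plates, and put a common reference serum on every plate.

Analyze log specific IgM with donor sex, immunization and their interaction as factors, treating donor pool as a random effect. The interaction tells you whether the rise over PBS depends on donor sex. Convert it to a fold difference with a confidence interval, and report that as the effect of donor sex on the transferred B1 response.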